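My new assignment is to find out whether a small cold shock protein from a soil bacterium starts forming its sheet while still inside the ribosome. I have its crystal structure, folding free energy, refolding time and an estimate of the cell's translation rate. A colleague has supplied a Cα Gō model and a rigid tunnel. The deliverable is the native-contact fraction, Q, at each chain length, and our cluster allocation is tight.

Rapid growth looks like a harmless saving, since less time ought to mean less structure. However, the chain also has to travel down the tunnel. If additions outrun that motion, Q can rise, apparently because residues accumulate in a cramped space. I must allow for transport even if the sheet forms only after release.

First, I will tune the contact energy to reproduce the experimental folding free energy. Strengthening it to hurry things along could trap partly folded chains inside.

Second, I will calculate an initial interval by multiplying the real time per residue by the ratio of simulated to experimental refolding time. Such models can fold around 100,000 times faster than real proteins, but I need my own ratio.

Third, I will release completed chains and time their escape. An interval far shorter than this is suspect, though that is only a rough screen.

Fourth comes the comparison that deserves most of my allocation. I will generate 30 to 50 independent trajectories at the candidate interval and as many at ten times that interval, then compare mean Q, with uncertainties, at each length. I will adopt the shortest interval that reproduces the slower result. Any later speedup must pass again, because a single factor of ten can be enough to introduce bias.

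Fifth, if quicker growth gives higher Q, I will lengthen the interval. The crowding explanation rests on narrow, indirect evidence, so I will ask whether the tunnel holds more residues at equal length, whether a pause erases the surplus contacts, and whether the surplus vanishes without the ribosome.

Finally, I will check that low Q does not simply reflect too little time. I will prepare partly folded states in the tunnel with stronger contacts and switch back to the calibrated energy. If they melt quickly, they are unstable there.

My chosen interval will probably be specific to this friction and geometry, and any pileup I see will not establish that real ribosomes crowd their chains.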